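Dear student,

A microbiologist would naturally assume that medium suiting host cells will do for comparing yeast isolates on them. Yet in serum-free DMEM, most vaginal Candida isolates barely form their damaging filaments and look harmless beside the reference strain.

Gait researchers can likewise fit every curve of stride-to-stride divergence over one time window. It catches one signal's plateau and only part of another's rise. In both fields, an identical setting serves the candidates unequally. Now to your plan.

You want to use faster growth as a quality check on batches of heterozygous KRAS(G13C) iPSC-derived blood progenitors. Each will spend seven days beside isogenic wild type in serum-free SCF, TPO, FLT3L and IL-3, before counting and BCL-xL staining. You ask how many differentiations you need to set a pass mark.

Your cocktail is the DMEM or the window, and your genotypes are the candidates. These mutants can survive and cycle better in SCF plus FLT3L but yield fewer cells than wild type with IL-3. You could reject sound batches, however many replicates you ran.

Other labs' results are mixed, so establish the direction first. Plate equal numbers of sorted progenitors in SCF plus FLT3L, with and without IL-3, alongside your cocktail. I would pilot three independent differentiations, then use the spread of bead-counted mutant-to-wild-type ratios to choose the final number, since no general effect size is established. Measure EdU and death directly, and leave BCL-xL out of the pass mark: high levels in survivors don't establish better survival overall.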